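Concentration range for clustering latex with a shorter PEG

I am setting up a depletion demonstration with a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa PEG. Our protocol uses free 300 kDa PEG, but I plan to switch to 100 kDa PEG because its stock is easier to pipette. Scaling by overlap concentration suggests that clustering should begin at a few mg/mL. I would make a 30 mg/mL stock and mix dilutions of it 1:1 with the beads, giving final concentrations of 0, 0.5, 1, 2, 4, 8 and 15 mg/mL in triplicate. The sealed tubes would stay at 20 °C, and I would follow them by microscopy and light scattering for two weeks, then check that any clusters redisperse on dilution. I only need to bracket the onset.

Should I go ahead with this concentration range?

A 100 kDa PEG coil in water has a radius of gyration of roughly 15 nm, which puts overlap at around 10 mg/mL. For beads of 100 nm radius, a simple depletion estimate gives a contact attraction of about ten times the thermal energy at overlap. Clustering usually needs a few times the thermal energy, so your predicted onset looks reasonable. The soft grafted layer and any remaining charge may push it upward, but 15 mg/mL leaves useful room, and 0.5 mg/mL should be comfortably below it.

Free PEG can also adsorb to bare polystyrene and bridge beads, which could look like depletion. Your grafted layer should largely prevent this, and the dilution check will help distinguish the two, since depletion clusters should come apart readily while bridged ones tend to persist. PEG can lose solubility when hot or in concentrated salt, but ordinary aqueous conditions at 20 °C are far from that regime.

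The polymer will thicken the samples too, perhaps around threefold at the top concentration. That should not prevent clustering over two weeks. It will slow single beads, however, so dynamic light scattering analysed with the viscosity of water would report larger particles even if nothing had clustered. Some commercial powders of this size also contain a little silica, which can add background scattering. Your microscopy and redispersion check make it unlikely that either effect would be mistaken for a clear onset.

Settling of single beads should amount to only a millimetre or two over the run, and the polymer free tubes will show that, along with any slow aggregation of the latex itself. PEG can oxidise and shorten in storage, but I would expect little change in two weeks at this temperature, especially relative to your twofold concentration steps.

I am fairly confident that this series will bracket the onset, so go ahead with it. If you extract sizes from dynamic light scattering, use the viscosity of each PEG solution in the calculation.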